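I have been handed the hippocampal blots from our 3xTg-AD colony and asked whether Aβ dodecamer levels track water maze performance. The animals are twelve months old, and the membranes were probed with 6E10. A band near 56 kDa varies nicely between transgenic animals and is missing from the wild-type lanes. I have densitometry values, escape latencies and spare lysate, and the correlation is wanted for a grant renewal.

Before correlating anything, I need to identify that band. These mice also express mutant human tau, and tau-only brain can give a 6E10 band near 55 kDa. Cross-reaction is unconfirmed, but I could end up correlating memory with tau. Wild-type lanes cannot tell me, since they lack both proteins. I will rerun the samples beside age-matched hippocampus from a P301L tau mouse without human APP, confirming that it contains at least as much tau. If that lane shows the band, mine stays out of the correlation until identified, with no subtraction.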